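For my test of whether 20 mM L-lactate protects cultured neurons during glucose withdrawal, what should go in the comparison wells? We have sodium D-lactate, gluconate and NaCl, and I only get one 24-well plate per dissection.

Use an extra 20 mM NaCl in glucose-free medium as your main comparison, assuming your L-lactate is the sodium salt. It matches the added sodium and roughly 40 mOsm without supplying fuel. I'd include D-lactate as a secondary comparison, but it isn't inert: it shares monocarboxylate transporters, can compete with endogenous L-lactate and may be metabolized a little.

I'd run four conditions with six wells each: normal glucose plus 20 mM NaCl, no glucose plus 20 mM NaCl, no glucose plus 20 mM sodium L-lactate, and no glucose plus 20 mM sodium D-lactate. The first two define your injury window, and L-lactate versus glucose-free NaCl is the primary test. If only L protects, the effect is stereoselective and consistent with use as fuel. If both do, consider shared transport, intracellular pH or receptor effects.

Sodium gluconate is the better control if you specifically need to match chloride, but it binds some calcium, which can itself affect neuronal death. I'd save it for a follow-up if both lactates protect. If you haven't established that your cultures tolerate the extra salt, drop to five wells per condition on the first plate and use the remaining four for glucose withdrawal with no addition.

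Give every well the same washes, including the glucose controls, since medium changes alone can injure neurons. Check that the base medium and supplements contain no glucose or pyruvate, and match pH after equilibration in the incubator. Spread conditions evenly over edge and inner wells, and put sterile water between wells if the plate allows it.

Aim for a withdrawal that kills about half the neurons, and score blinded live/dead counts from several fields per well. MTT and ATP respond directly to fuel supply, and added lactate can interfere with some LDH assays. Average the wells within each condition and treat each dissection as one replicate, planning on at least four dissections with comparisons paired by plate.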